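Some reads in libraries designed to capture RNA 5′ ends contain the sequence of the primer used to make them. Possibly the copying enzyme runs to the primer's free end and switches templates. The resulting byproducts survive purification and behave like real tags.

In sulfamide synthesis, heating pure amino ester derivatives with excess base can yield a mixture of stereoisomers, probably through reversible proton removal. Their masses are identical. Both procedures add molecular forms that the final identification can confuse with the desired ones.

**Exercise**

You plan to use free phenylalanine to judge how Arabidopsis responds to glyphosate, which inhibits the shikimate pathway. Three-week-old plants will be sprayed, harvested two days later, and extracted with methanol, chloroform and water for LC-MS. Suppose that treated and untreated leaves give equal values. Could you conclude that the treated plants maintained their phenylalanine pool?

**Solution**

The treatment changes which intermediates enter the workup, and a workup can convert susceptible ones into something else. Arogenate corresponds to the primer or amino ester, and mild acidity to the enzyme or base. You could not guess this from the inhibition alone, but glyphosate can raise arogenate. Phenylalanine formed from it could conceal a real decline, so the conclusion is unsafe.

Unbuffered extraction converts about half the arogenate, inflating phenylalanine up to sixfold in rich tissue. To gauge the bias here, process paired aliquots. Use water for one. For the other, use cold 1% 2-amino-2-methyl-1-propanol at pH 10 and resuspend in 80% methanol with 1 mM NaOH. More phenylalanine and less arogenate with water indicates conversion. Separate both by HILIC, as arogenate also yields phenylalanine ions during detection, and judge the pool from the alkaline aliquots.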